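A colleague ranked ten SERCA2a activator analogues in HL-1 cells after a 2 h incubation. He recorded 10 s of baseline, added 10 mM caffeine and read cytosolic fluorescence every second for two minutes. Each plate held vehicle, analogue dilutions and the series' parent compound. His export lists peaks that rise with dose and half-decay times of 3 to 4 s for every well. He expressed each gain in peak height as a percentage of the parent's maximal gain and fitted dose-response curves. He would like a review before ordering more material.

The telling detail is that every well, including vehicle and the parent compound, decays in the same few seconds. Scaling to a reference becomes misleading when that reference also delays calcium clearance. CDN1163 can do this in HL-1 cells, drawing the decline out over tens of seconds and possibly raising the peak against which everything else is judged. His reference shows no such behavior, and neither do the analogues. His normalization is sound, and no dose needs to be removed for slow clearance.

He can finish the analysis in the ordinary way.

1. He should retain peak minus baseline, ΔF, as the response of each well. His sampling is frequent enough, and the recording comfortably covers the decline.
2. He should confirm on each plate that the parent increases ΔF with dose and is well separated from vehicle scatter.
3. He can keep the score 100 × (well ΔF − mean vehicle ΔF) / (mean maximal parent ΔF − mean vehicle ΔF), using controls from the same plate. Zero then means no effect, and 100 means a gain equal to the parent's.
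4. He should rank the analogues by maximal response and EC₅₀, showing the variation among replicates. An analogue still climbing at its top concentration should have no EC₅₀ assigned, and any curve that rises and then falls should be described separately.
5. He should take the leaders into an NADH-coupled ATPase assay with cardiac microsomes, using thapsigargin to identify SERCA's share of the activity. A larger caffeine peak supports a fuller store, but does not by itself establish direct action on the pump. Potencies and rank order may shift between cells and microsomes.

The existing plates support the comparison he made. He can order more of the best analogues for that confirmation without repeating or rescoring the screen.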